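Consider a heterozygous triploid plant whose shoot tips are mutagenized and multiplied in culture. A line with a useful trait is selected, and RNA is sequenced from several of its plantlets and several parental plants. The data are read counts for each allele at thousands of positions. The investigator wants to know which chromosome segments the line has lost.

Compare each plantlet separately with the parent, seeking allele loss across neighboring genes. Shoots arise from several cells, so plantlets can inherit different lineages. If a proportion f of cells lacks one copy, an average cell has 3−f copies, and an allele unique to the affected copy has fraction (1−f)/(3−f), roughly so in RNA. Fully deleted and intact plantlets give 0 and 1/3. Equal pooling gives about 1/6, which looks heterozygous, while requiring agreement rejects even a predominant deletion. Reserve agreement for point markers, and establish prevalence by genotyping DNA from dozens of plants and several organs.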